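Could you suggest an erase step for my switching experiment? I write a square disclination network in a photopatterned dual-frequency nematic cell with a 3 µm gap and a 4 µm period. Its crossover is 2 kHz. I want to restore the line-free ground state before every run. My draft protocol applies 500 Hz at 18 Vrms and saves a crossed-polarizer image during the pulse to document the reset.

That image could record a successful reset when the network's structure has survived, ready to return partly at zero field. Low-frequency alignment alone erases unreliably.

Instead, ramp from 6 kHz down to 1 kHz at roughly 8 Vrms, taking tens of seconds. Strong director fluctuations around the crossover break up the lines. Remain at 1 kHz until the cell is mostly upright and line-free, then cut the drive. Take your picture after relaxation, also without polarizers. The ideal ramp rate is unknown, so check several cycles and slow it if grid patches reappear.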